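## A GFP-negative terminal may not be active

In neuronal cultures sparsely expressing tetanus toxin (TeNT) and a synaptophysin-GFP reporter, practical experience is that many terminals lacking intact VAMP2 show no detectable GFP. VAMP2 is the vesicle fusion protein that TeNT cleaves.

Clearly GFP-positive terminals are silenced, so their GFP-negative neighbors on the same dendrite look like ideal active controls. However, even a strict GFP cutoff leaves terminals lacking both signals among those controls. They could be a small share of all neighbors, but counting silenced terminals as active shrinks a real difference and can hide it.

One untested explanation is that toxin cleaves VAMP2 in terminals with too little GFP to see. Alternatively, these terminals never contained toxin and are immature, poorly stained or reliant on another VAMP isoform.

## Use reporter-only cultures as controls

Compare GFP-positive synapses in TeNT cultures with GFP-positive synapses in sister cultures expressing only the reporter. Match the ages at infection and imaging, and select spines clearly contacted by a labeled terminal in both groups.

This keeps toxin out of the controls and accounts for any viral preference for particular neuron types. The design is used as a precaution, without a side-by-side comparison with neighbor controls. It gives up same-dendrite pairing, and the cultures may differ in network activity.

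## Check VAMP2 before relying on neighbors

If you need neighbor controls, stain both culture types for intact VAMP2 and the presynaptic marker bassoon. With the VAMP2 channel hidden, select GFP-negative neighbors as in your experiment. Compare their VAMP2-negative fractions across several preparations.

An excess in TeNT cultures shows that neighbors are suspect, but not why. Use reporter-only controls or verify each neighbor. If the fractions match closely, neighbors are reasonable controls, provided most toxin-free terminals stain and GFP-positive TeNT terminals do not. If the result is imprecise, keep reporter-only controls.

## When neighbors are the right choice

Experience of this mismatch comes from dissociated rat hippocampal cultures with one vector expressing toxin and reporter as separate proteins. Do not assume that brighter reporters, slices or intact animals either share or escape it.

Neighbors that each take up FM dye on stimulation are valid active controls, because the dye measures their vesicle recycling directly.

Use neighbors when you have verified them individually or your cultures pass the check. Otherwise, use reporter-only sister cultures.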